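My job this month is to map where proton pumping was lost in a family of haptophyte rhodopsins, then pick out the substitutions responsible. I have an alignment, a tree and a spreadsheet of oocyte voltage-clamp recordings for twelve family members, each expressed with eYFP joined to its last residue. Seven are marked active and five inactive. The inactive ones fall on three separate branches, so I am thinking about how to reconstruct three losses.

A photocurrent appears only when a protein reaches the surface and works with whatever is attached to it. A direct C-terminal tag, even a short epitope, can silence a pump, so my tree might be mapping construct failures.

I will recode those five as undetermined. Within shared oocyte batches, I will compare each original with an untagged version and one carrying an N-terminal targeting leader plus the Kir2.1 trafficking signal between rhodopsin and eYFP. That remedy has narrow support, so persistent silence needs an independent assay of untagged protein before I infer any loss.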